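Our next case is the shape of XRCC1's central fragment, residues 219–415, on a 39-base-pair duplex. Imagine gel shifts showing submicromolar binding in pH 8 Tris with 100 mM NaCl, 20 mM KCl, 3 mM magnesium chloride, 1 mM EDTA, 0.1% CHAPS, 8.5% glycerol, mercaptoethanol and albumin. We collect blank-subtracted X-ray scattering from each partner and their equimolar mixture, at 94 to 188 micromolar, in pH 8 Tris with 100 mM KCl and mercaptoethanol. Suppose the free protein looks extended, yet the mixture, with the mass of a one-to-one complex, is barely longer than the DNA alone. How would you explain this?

I start with the dimensions. A 39-base-pair duplex is roughly 13 nm long and 24 kDa, and the fragment is roughly 22 kDa. There is ample room for it along the DNA, so binding need not add length. If that reading proved wrong, what would the gel shifts and blanks have missed?

The first candidate is the buffer change, since binding was measured under different conditions. However, pH is unchanged and ionic strength is similar. Removing roughly 2 mM free magnesium and a little salt should, if anything, strengthen electrostatic binding, while CHAPS, glycerol and albumin mainly limit sticking and stabilize dilute protein. With each partner at 94 micromolar, a dissociation constant of 1 micromolar gives about 90 percent complex. Affinity would have to weaken roughly fiftyfold or more to leave half unbound. An unbound mixture would also give about half the apparent mass of the complex, so the observed mass argues directly against this failure.

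Next I consider contrast. DNA has roughly twice the X-ray contrast of protein per unit mass, so a sparse protein tail could escape the estimate of maximum length. Still, the protein supplies about a third of the scattering amplitude, enough to reveal most of it projecting beyond an end. This limits the detail I can claim without changing the overall picture.

Repulsion between charged complexes could also shorten the apparent size. At 100 mM salt it is largely screened, and a large effect would depress the apparent mass and vary across the concentration range, so I doubt it hides a much longer particle.

I would explain the result as a real one-to-one complex in which the extended, flexible fragment settles along or around the duplex, probably becoming more compact as it binds. The DNA sets the longest dimension, and the protein mainly adds width. That does not require it to adopt a single rigid fold.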